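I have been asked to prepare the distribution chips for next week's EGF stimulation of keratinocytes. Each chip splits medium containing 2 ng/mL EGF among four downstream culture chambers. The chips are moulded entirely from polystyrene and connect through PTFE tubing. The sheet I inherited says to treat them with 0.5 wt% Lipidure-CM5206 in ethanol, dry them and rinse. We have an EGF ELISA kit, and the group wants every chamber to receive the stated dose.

Does the solvent on this sheet suit the job? I know that ethanol can be a poor choice when the walls are PDMS. There, the coated surface may bind protein much as the bare one does, and the remedy is to apply the polymer from 1:9 ethanol/chloroform. The likely reason is that silicone rubber has to swell before it can grip the chains.

These chips are polystyrene, and there is no PDMS in the chips or tubing. Deposition from ethanol is the ordinary way to put this polymer on polystyrene, and chloroform would attack the channels. I will follow the sheet.

1. I will start with clean, dry chips, disconnected from the culture chambers so that no polymer reaches the surfaces where keratinocytes must attach.
2. I will measure out 10 mL of absolute ethanol, which weighs about 7.9 g. Multiplying by 0.005/0.995 gives about 40 mg of polymer, which I will stir in until it has dissolved.
3. I will fill every branch, checking that no bubble leaves a patch unwetted, and then drain the excess so that it cannot dry into a plug.
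4. I will let the chips dry completely in a clean cabinet and inspect the junctions under the microscope.
5. I will use our normal low-temperature sterilisation, since polystyrene deforms in an autoclave, and rinse with sterile buffer.
6. I will run medium containing 2 ng/mL EGF at the planned flow rate and sample the feed and all four outlets for ELISA. Dividing each outlet concentration by the feed concentration gives the recovery.

That last step is the routine dose check I would make on any delivery line. The recipe needs no change, so I can weigh out the polymer this afternoon.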